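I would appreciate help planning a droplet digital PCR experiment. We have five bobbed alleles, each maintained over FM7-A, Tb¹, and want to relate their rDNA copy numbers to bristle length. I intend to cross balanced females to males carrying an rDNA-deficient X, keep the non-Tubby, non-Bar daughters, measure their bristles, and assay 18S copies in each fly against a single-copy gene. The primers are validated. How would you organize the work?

Begin by rebuilding the stocks, since discarding Bar and Tubby flies does not remove all of this balancer. FM7-A is an X;4 translocation. Its rDNA and X tip travel on an unmarked fourth chromosome, Ts(4), which balancer males require and which flies with normal X chromosomes tolerate in one or two copies. Your chosen daughters could inherit it invisibly. Its rDNA would inflate the 18S count and could mask the short bristles, so the two measurements might agree while both misrepresent the allele.

1. Transfer each allele to another balancer, such as a fluorescent FM7c. Outcrossing alone does not guarantee loss of Ts(4).
2. Introduce a recessive fourth-chromosome marker that leaves bristles alone, such as sparkling-poliert, and make it homozygous. This excludes Ts(4). Keep to this order, because FM7-A males die when the marker is homozygous.
3. Verify the replacement balancer by crossing its females to marker homozygotes and backcrossing the balancer daughters. Starting from an unmarked stock, about half the balancer sons should show the marker, whereas the translocation gives essentially none.
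4. Clean the tester line too if it has ever been crossed to FM7-A.

Then measure bristles and copy number as you proposed.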